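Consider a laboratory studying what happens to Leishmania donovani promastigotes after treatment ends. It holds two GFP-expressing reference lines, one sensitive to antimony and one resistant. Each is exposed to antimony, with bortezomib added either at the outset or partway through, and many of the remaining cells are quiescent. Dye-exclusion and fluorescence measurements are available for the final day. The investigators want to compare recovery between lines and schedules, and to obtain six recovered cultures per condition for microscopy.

Dye exclusion and GFP report an intact membrane and retained protein, and a cell can keep both after losing the capacity to divide. This holds even after a reversible inhibitor. Conversely, a few competent cells near the detection limit can repopulate a flask. Staining can therefore rank lines in the opposite order to their recovery, which must be measured directly.

First, pilot independent cultures for every line, dose and schedule, including antimony-only controls. Simultaneous and sequential dosing may stain alike yet recover differently. At washout, record absolute viable counts, since ratios to each line's control hide baseline survival.

Next, inspect the washed cultures weekly for motile, multiplying cells until a fixed deadline, such as three weeks. Confirm that controls regrow and positives survive passage. Estimate p as cultures regrown divided by cultures followed, and give a binomial interval. Base comparisons, including any claim of cross-tolerance, on this fraction.

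To obtain k recovered cultures, choose n so that P[Binomial(n, p) ≥ k] reaches the required confidence. Starting k/p cultures succeeds only a little more than half the time. For six recoveries at p = 0.25, start 35 cultures for 90% confidence or 40 for 95%. At p = 0.9, eight suffice.

If no pilot is possible, provisionally assume for sequential dosing that a fifth to a quarter of cultures recover in a sensitive line that stays arrested under antimony, and about nine in ten in a resistant line that resumes growth. Recalculate with lower values to see the risk. These figures rest on thin evidence and cannot be attributed to resistance alone, so check them against your own flasks. They do not transfer to intracellular amastigotes or to other second drugs, after which both lines may recover reliably.

Finally, retain negative cultures, because recovery can take over a month. Report no regrowth by a stated day rather than sterility.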